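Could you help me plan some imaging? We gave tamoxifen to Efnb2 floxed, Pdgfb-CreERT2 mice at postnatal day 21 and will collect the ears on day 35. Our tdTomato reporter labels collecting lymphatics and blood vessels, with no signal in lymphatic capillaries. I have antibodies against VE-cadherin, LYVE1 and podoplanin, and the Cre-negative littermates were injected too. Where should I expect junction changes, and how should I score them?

Score the capillaries as well as the collectors, and compare each with the same segment in your injected littermates. The reporter tempts you to look only at labeled vessels, but capillaries depend on the collectors they empty into. Severe collector disruption can disorganize their buttons within two weeks, with the gene intact and no added challenge. They are therefore unsafe as internal controls.

Expect disrupted collector junctions, irregular capillary VE-cadherin and normal dermal blood vessel junctions. Conversion of the buttons into orderly zippers has not been shown.

1. Confirm the reporter pattern in these ears. Record whether each segment is recombined and whether it drains into a damaged vessel.

2. Identify segments by blind ends, valves and network position, since mutant collectors can acquire LYVE1.

3. Classify collector junctions as linear, thick or reticular, jagged, or discontinuous, and compare the fractions per mouse.

4. Measure button length, spacing and orientation against littermate ranges. Discontinuity alone is normal in a capillary.

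5. Before calling a capillary defect indirect, verify that the affected cells are unrecombined, collect earlier ears to see whether collectors deteriorate first, and test whether tracer drainage is impaired.

If untargeted capillaries are abnormal here, finding the same defect after pan-lymphatic deletion would not show that they need their own Efnb2. They still might, but testing that takes sparse or capillary-restricted deletion with healthy collectors. If they look normal despite badly damaged collectors, the indirect route becomes less likely.

The evidence for this capillary effect consists of images of juvenile ear skin, so sample fields systematically to learn what fraction of junctions changes. Poor flow is a plausible but unmeasured cause, and milder collector damage may give a different outcome or timing.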